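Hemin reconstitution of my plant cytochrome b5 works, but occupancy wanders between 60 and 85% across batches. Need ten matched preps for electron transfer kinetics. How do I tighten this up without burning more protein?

Pool your apoprotein, reconstitute once with a slight hemin excess, and freeze ten aliquots. The likeliest source of scatter is a varying ratio of usable hemin to protein. If the preps must be separate, run them together this way:

1. Dissolve hemin fresh in 0.1 M NaOH, spin it, and quantify it at 385 nm (58.4 mM⁻¹ cm⁻¹), since aged stocks aggregate.
2. Titrate 100 µL of 5 µM protein in a microcuvette, following 413 nm to the breakpoint. This measures the available sites using only micrograms.
3. Add 1.2 to 1.5 times that hemin ratio slowly to the bulk at pH 7.5 to 8, with imidazole removed because it competes. Leave it overnight at 4 °C in the dark.
4. Spin, then remove excess hemin by anion exchange, which may also resolve apo from holo.
5. Match preps by A413/A280, and set concentrations using about 117 mM⁻¹ cm⁻¹ for the oxidized Soret.

Try extra hemin on a little of your worst batch first. If the 413 nm peak grows, you can top up your existing preps. If only a 385 nm shoulder appears, suspect misfolded apoprotein and remove aggregates by SEC. If occupancy still looks low, check it by pyridine hemochrome and BCA assay, because heme inflates A280.

Give every prep identical incubation before freezing, since b5's two heme orientations equilibrate slowly.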